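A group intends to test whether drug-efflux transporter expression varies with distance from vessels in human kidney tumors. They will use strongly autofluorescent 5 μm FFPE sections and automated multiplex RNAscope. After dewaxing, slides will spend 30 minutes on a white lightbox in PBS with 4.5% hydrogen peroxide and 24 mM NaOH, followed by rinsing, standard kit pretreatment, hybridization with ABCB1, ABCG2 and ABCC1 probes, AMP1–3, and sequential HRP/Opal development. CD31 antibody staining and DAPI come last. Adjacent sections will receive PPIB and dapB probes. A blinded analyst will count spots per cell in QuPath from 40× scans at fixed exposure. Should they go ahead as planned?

Thirty minutes in 4.5% peroxide and 24 mM NaOH under bright light is a reasonable way to reduce autofluorescence before antibody staining. Here, though, the first target is RNA. Alkali promotes backbone cleavage, and peroxide can oxidize bases and break strands, especially where iron is available. Protein epitopes often tolerate conditions that already fragmented FFPE transcripts may not. RNAscope copes with some fragmentation, but still needs adjacent probe pairs to bind, and rinsing cannot reverse damage done before hybridization.

Uniform loss would cost sensitivity, perhaps pushing sparse transporter transcripts toward zero. I am more worried that cells near vessels also lie nearer red cells and, in these often hemorrhagic tumors, deposits of heme and iron. Oxidative damage could therefore vary along the very distance being measured. I cannot say that it will, but it could create or conceal a gradient.

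Would the controls tell me? The dapB probe reports background and would look clean even if all the RNA were gone. PPIB would expose wholesale destruction, but it is abundant enough to remain convincingly positive after substantial loss, and there is no unbleached section for comparison. Blinding and fixed exposure keep the counting consistent without recovering missing spots. Staining CD31 after protease treatment concerns me less, because failure would be evident in recognizable vessels.

Moving the bleach to the end would protect hybridization but risk fading the Opal dyes. Dropping suppression altogether would leave strong autofluorescence that QuPath might count as spots. A nonoxidizing quencher applied after development avoids the RNA damage, since the signal is by then covalently deposited, although it can dim some channels or add background.

I would not have them run it as written. They should omit the alkaline peroxide and apply a nonoxidizing quencher after CD31 staining, first comparing quenched and unquenched adjacent sections from one strongly autofluorescent tumor with the transporter probes and dapB. If transporter spots stay countable and dapB is clean, they can run the cohort. If a channel fails, they should move its target to a brighter or longer-wavelength Opal before proceeding.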